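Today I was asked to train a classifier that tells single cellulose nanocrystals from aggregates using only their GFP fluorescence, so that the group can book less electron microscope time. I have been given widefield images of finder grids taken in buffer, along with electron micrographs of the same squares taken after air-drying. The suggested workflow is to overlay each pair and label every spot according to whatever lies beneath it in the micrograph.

My labels would be unreliable, because crystals can travel and clump as buffer evaporates. A spot from one crystal might get labeled as an aggregate that formed later, however good my overlay is. I need new grids with crystals deposited in 1% gelatin, which holds them dispersed and fluorescent without masking them in the micrographs. I will request equal masses of suspension and 2% gelatin, kept at 45 °C for 15 minutes, cooled, applied and blotted, then photographed promptly and dried unstained. Validation is sparse, so I will train only on fields whose neighbor patterns agree.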